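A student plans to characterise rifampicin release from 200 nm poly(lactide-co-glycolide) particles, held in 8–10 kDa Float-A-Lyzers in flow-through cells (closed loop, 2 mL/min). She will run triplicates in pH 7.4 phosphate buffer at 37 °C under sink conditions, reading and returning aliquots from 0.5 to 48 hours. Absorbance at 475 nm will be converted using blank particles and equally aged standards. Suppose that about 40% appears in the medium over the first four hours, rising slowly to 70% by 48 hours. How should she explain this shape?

Let's follow the drug. It leaves a particle, crosses the dialysis membrane and enters the medium that we read. We see about 10 percentage points per hour at first, then an average of only 0.7 per hour over the remaining 44 hours.

Could the membrane alone make that shape? Rifampicin, at about 823 Da, is well below the cutoff, but even free drug can take hours to leave a dialysis device. If everything were already dissolved, 40% in four hours would imply a first-order constant of roughly 0.13 per hour. Under sink conditions we would then expect about 95% at 24 hours and nearly 100% at 48. We see only 70%, so a simple membrane delay cannot explain the tail. It may well spread out the early phase, and she would need a free-drug run if she wanted an intrinsic burst rate, but we still have a readily available pool and a retained one.

Could degradation create the flattening? Rifampicin does oxidise and hydrolyse in warm buffer, but we would need an uncorrected signal loss of roughly 30%. Her equally aged standards should compensate for most of the change, leaving far less than that. Blank particles cover the background, and returning the aliquots avoids sampling losses.

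She should describe the curve as biphasic release. The initial burst most likely comes from drug at or near the large surface of these 200 nm particles, with its appearance somewhat delayed by the membrane. The slower phase reflects more deeply entrapped drug diffusing through the hydrated polymer and its pores. Substantial erosion usually takes longer than two days, so it is probably a minor contributor, and the remaining 30% or so is most likely still in the particles.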